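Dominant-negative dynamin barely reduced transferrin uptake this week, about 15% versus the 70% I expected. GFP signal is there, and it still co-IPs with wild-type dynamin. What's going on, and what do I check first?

Most likely too few cells express enough mutant. It must outcompete endogenous dynamin, and neither visible GFP nor a co-IP shows that it does.

First, plot uptake against GFP intensity per cell, using existing images or flow data. If only bright cells are blocked, gate on those or improve transfection with fresh DNA, assaying at 24 to 48 hours.

If bright cells look unaffected, suspect surface transferrin or an overlong pulse. Serum starve for 30 minutes, pulse for 5 minutes at 37 °C, then acid wash on ice. A control kept at 4 °C should strip to background, and 30 minutes of pretreatment with 80 µM dynasore, serum free, should block uptake.

If those controls work, sequence the plasmid, because wild-type GFP-dynamin would also glow and co-IP.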